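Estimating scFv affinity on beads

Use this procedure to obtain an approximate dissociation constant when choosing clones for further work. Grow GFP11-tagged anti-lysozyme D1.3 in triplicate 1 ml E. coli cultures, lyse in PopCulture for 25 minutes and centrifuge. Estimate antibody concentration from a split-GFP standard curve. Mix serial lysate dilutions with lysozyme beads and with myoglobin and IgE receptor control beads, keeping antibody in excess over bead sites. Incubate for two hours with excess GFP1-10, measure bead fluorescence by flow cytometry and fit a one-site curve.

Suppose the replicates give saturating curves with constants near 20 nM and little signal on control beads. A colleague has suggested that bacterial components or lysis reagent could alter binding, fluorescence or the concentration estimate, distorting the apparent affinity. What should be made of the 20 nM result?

My first question is how much lysate remains where the curve bends. If expression gives roughly micromolar scFv, the midpoint falls at about a fiftyfold dilution, leaving little detergent or bacterial protein. PopCulture is designed to release folded proteins, and antibody binding generally tolerates mild detergent. To change clone selection, it would have to shift affinity severalfold, which seems unlikely. The quiet control beads also argue against sticky aggregates or background fluorescence.

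Could the extract alter fluorescence instead? A uniform change in brightness or GFP maturation would move the plateau and leave the midpoint alone. Interference that varied with dilution would mostly affect the concentrated samples, and I would expect a drooping or drifting plateau, whereas these curves saturate.

The concentration estimate matters most, because any error passes proportionally into the constant. Split GFP is fairly tolerant of lysate, although it can count tagged molecules that cannot bind. If only half were active, the true constant would be 10 nM, which would rarely change a screening decision.

I would therefore accept about 20 nM as an approximate dissociation constant, good to roughly two- or threefold and reasonable for a D1.3 scFv. I would use it to choose clones without purifying them first, treating close values as ties.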